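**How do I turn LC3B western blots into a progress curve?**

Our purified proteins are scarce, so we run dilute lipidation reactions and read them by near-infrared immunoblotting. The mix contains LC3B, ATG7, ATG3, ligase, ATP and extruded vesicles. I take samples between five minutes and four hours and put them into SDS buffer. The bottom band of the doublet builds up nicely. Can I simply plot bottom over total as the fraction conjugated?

**Best answer:** First find out whether that band is all on the vesicles. ATG7 activates LC3B by AMPylation, and the resulting soluble form can land at the LC3B-II position. An ordinary LC3B antibody cannot be relied on to tell them apart.

At each time point, chill an aliquot and spin it before adding SDS, starting with 180,000 × g for 30 minutes. Separate the fractions straight away and blot the same proportion of each. Your fraction conjugated is the bottom pellet band divided by every LC3B band in the pair of lanes. Check linearity and antibody response, since LC3B-I and LC3B-II can be detected unequally. Conjugation may also continue during handling, which blurs early time points.

Run a parallel series without ATG3. It still makes the intermediate, whereas an ATP-free series makes neither species and looks deceptively clean.

There is no established correction factor, and the intermediate may change over time. If the bottom supernatant band proves negligible throughout your conditions, you can return to quenching directly in SDS.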